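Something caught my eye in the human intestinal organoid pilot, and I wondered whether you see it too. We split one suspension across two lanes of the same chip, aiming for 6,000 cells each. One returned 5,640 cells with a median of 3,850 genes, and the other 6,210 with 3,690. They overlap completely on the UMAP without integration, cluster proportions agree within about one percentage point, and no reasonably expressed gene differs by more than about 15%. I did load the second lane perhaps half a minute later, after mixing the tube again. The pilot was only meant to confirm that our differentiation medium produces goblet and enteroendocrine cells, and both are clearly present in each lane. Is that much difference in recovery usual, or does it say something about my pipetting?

That much difference is entirely usual, and I don't see anything to suggest a pipetting problem. Your lanes came in 6% below and 3.5% above target, comfortably within ordinary variation in sampling, capture and cell calling. The slightly lower median gene count in the fuller lane is also expected if similar numbers of reads were shared among more cells. Half a minute's delay is immaterial, and remixing before loading was the right thing to do.

With overlapping UMAPs and matching proportions and expression, these are very good technical replicates. You can merge them without integration and take the pilot as confirming that your medium produces goblet and enteroendocrine cells. I'd load the next chip the same way.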